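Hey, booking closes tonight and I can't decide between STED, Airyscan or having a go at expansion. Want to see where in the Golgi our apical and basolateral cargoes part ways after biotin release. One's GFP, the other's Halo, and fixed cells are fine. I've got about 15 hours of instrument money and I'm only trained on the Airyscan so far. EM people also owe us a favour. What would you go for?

Book the Airyscan and use nocodazole ministacks. Fifteen hours won't go far while learning STED, and although Airyscan won't resolve cisternae, averaging many ministacks reveals offsets well below its resolution.

Give 33 µM nocodazole for three hours, then release with 40 µM biotin plus cycloheximide, keeping nocodazole present. Fix at 0, 10, 20, 30, 45 and 60 minutes. Label Halo with JF646 beforehand, and stain GM130 and TGN46 in the remaining channels to define the stack axis.

A cargo stalling short of TGN46 needn't be exiting early, since cis and TGN pools can average to a trans position while the ER drains. Evidence on this is mixed, so check at 60 minutes, and by immuno-EM if it persists.

Spend two hours on a pilot, nine on three replicates, and save four for follow-up, including intact Golgi. Image multicolour beads each session, because chromatic shift can masquerade as sorting. The same cargo carrying each tag gives you a baseline for no separation.

I'd use the others like this:

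- Expansion is the best next step if the cargoes still overlap. Fourfold gels work on the Airyscan, but allow a few weeks to optimise and boost GFP with an antibody.
- STED is better for lateral domains at one known time point, if facility staff can run it. Use a dye-labelled GFP nanobody.
- Immuno-EM is worth the favour once you know when they separate and need to identify the cisterna or bud. Ask about fixation before preparing samples.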